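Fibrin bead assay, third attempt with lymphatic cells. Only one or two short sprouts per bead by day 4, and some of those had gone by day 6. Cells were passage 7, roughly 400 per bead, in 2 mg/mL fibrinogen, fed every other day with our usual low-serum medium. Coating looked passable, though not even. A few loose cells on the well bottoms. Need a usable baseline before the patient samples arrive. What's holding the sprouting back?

My best bet is missing fibroblast support, since you don't mention a feeder layer. This assay depends heavily on fibroblast secretions, and short sprouts that then regress are typical without them. In order of likelihood, I would address these causes:

1. The sprouts lack feeders. Seed about 20,000 human lung or dermal fibroblasts on each gel in a 24-well plate. If you already do, thaw a younger batch. Fibroblast-conditioned medium mixed 1:1 with fresh medium is a weaker substitute.

2. The medium is too lean. Maintenance media usually lack VEGF-C, so add 100 ng/mL, plus 10 to 25 ng/mL each of FGF-2 and VEGF-A, fresh at every feed.

3. The fibrin is dissolving. Clear halos around beads or a thinning gel would point to this. Include aprotinin at 0.15 U/mL in the gel, and in the medium too if thinning continues.

4. The cells are aging. Primary lymphatic cells can sprout poorly by passage 7, especially if they look large and flat. Use passage 3 to 5 and check PROX1 or podoplanin.

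5. The coating is patchy. Your 400 cells per bead is standard, and a few loose cells are normal. Flick the tube every 20 minutes for four hours, rest the beads overnight, and transfer them with wide-bore tips.

You can separate the top two in one run. Coat one batch of beads with your youngest cells, include aprotinin throughout, and compare usual medium, feeders, growth factors and both, in triplicate. Add HUVEC beads with feeders if you have them. Count and measure sprouts on ten isolated beads per well on days 4 and 6, looking for continued growth.

If only the HUVECs sprout, change your lymphatic donor, and if nothing does, change the fibrinogen lot. Should time run short, spheroids in collagen give a sprouting readout in 24 to 48 hours. Once something works, freeze matched vials of those cells as a reference for every patient run.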